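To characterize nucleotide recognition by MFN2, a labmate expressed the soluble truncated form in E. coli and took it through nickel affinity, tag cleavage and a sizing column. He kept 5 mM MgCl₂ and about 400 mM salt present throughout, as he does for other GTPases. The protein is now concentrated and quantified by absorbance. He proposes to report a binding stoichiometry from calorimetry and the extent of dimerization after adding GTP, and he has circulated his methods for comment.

A quick report from this batch would understate the number of binding sites and could wrongly claim that MFN2 dimerizes without nucleotide. Under his conditions, nucleotide acquired in E. coli stays bound, and the bulk of the protein arrives as long-lived dimer.

He needs to start again with buffers that encourage release. What matters most is combining molar salt with the absence of magnesium. Nobody can yet say how much each contributes, so he should adopt both.

Until the final column, everything should be at 4 °C and pH 7.5, contain 2.5 mM β-mercaptoethanol, and lack magnesium. The lysis solution is 50 mM HEPES with 1 M NaCl, 30 mM imidazole, 1 µM DNase I and 1 mM PMSF. The Ni-NTA wash is 20 mM HEPES with 1 M NaCl and 30 mM imidazole, and bringing imidazole to 300 mM elutes the protein. He can cleave the tag during overnight dialysis against 20 mM HEPES with 800 mM NaCl. After taking out the protease, he should apply the sample to Ni-NTA again in dialysis buffer and retrieve it with the wash solution. Gel filtration then transfers it into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, plus 1 mM DTT for material not destined for calorimetry.

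Next he should look for leftover GDP and GTP in denatured protein, using ion-pair reversed-phase HPLC at 254 nm. Separately, gel filtration with light scattering should place the untreated protein close to 50 kDa.

For assembly, he should give 50 µM protein two hours at room temperature with 500 µM ligand, expecting dimer from GTP and monomer from GDP. For calorimetry, 80 µM protein in the cell and 1–2 mM nucleotide in the syringe is a reasonable start. Even empty preparations may fit to between half a site and one site per molecule, so HPLC remains his test of occupancy.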